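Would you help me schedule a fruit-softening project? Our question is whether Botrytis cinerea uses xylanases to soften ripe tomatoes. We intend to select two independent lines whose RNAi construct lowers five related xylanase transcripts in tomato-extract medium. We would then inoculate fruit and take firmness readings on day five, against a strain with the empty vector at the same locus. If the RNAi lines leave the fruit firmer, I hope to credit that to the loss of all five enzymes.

Schedule RNA sampling from the fruit first. In tomato leaves, B. cinerea expresses two of five targeted xylanase genes above wild-type levels, although the construct silences all five in tomato extract. If fruit has a similar effect, you would be crediting firmness to the loss of enzymes still being made.

Sample both lines and the control in medium and fruit, on days two and five, with at least three biological replicates. Run quantitative RT-PCR outside the RNAi fragments. For each gene separately, subtract the mean quantification cycle of stable fungal references from the target's, then subtract the matched control's difference. This gives ΔΔCq, and relative expression is 2^(−ΔΔCq) at near-100% efficiency. Require five suppressed transcripts and agreement between lines, and assay xylanase activity if possible.

"Can I count on this to sort things out? What if a gene is still on?"

It reliably exposes escape in the samples you take, but repairs nothing. Try a different fragment or a deletion first, though neither is a proven cure. Screening more lines is not known to help, as related lines can fail alike. Remeasure all five after any change, and hold the claim until all are suppressed in fruit.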